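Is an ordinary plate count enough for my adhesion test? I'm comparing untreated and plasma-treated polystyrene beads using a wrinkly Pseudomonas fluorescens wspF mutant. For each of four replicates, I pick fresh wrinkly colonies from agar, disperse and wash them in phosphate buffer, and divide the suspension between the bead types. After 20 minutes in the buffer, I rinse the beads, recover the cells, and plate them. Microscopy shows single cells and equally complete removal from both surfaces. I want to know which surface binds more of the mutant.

Yes, the ordinary count answers your question. Totals from wspF strains become misleading when the cells have grown for many generations in liquid, as in a shaken overnight followed by a day with beads. Smooth variants that save on matrix can then become a sizable minority, and the two colony types need separate tallies.

Your cells go directly from wrinkly colonies into buffer for 20 minutes. There is no broth culture and essentially no growth during attachment, so those variants have no opportunity to overtake their neighbors. You can treat the recovered colonies as the mutant you picked.

Choose plates with about 30–300 colonies and calculate CFU per bead as count × dilution factor × recovery volume / volume spread. For each replicate, divide the treated value by the untreated value, since both came from one suspension. Average the four log ratios, calculate a 95% confidence interval, and transform back to report a fold difference. An interval lying wholly above one supports greater binding to the treated beads.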